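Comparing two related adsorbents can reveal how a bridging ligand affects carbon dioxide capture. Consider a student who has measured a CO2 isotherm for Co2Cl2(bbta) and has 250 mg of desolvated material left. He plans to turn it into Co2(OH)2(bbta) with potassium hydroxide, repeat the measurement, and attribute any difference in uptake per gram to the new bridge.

Such a comparison is fair only if both solids are pure. Potassium hydroxide can yield significant Co(OH)2 even while chloride disappears and framework reflections survive. This extra mass depresses uptake and could be mistaken for a ligand effect.

A weak base offers a gentler exchange. Its hydroxide concentration is approximately √(Kb × C), so 1 M ammonia, with Kb = 1.8 × 10⁻⁵, provides about 4 mM. The equilibrium replaces whatever is consumed, and the low concentration probably spares the bonds between cobalt and linker.

The student should give his sample three successive room-temperature soaks, each lasting about 24 hours in 250 mL of fresh 1 M aqueous ammonia. He then soaks it in daily changes of water for at least three days, until the liquid is no longer basic. The filtered solid is rinsed with methanol, evacuated at 160 °C for 12 hours, and handled under nitrogen.

The evidence favoring ammonia is limited and varies among laboratories. He should therefore search the powder pattern for Co(OH)2 and compare elemental analysis with the calculated 23.25% C, 1.30% H and 27.11% N.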